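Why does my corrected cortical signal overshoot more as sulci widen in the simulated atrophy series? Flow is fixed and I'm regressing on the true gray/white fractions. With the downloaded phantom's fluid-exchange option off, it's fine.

Most likely the exchange option puts labeled water into the CSF, and your regression needs a CSF column to account for it. A gray/white model assumes that CSF contributes no difference signal. As the sulci widen, cortical voxels contain more CSF and less gray matter, so more of that signal gets credited to the cortex. Even true fractions can't fix a missing compartment, and your clean result with exchange off suggests the regression itself is sound.

I haven't seen how this phantom implements exchange, so I'd check in this order, with noise off:

1. Look at the difference signal in pure CSF voxels, well away from tissue. It should be zero with exchange off, and a positive value with it on supports this explanation. If the ventricles show nothing, check the sulci too, since exchange may be modeled only near tissue.
2. Add the true CSF fraction as a third regressor. Don't include an intercept, because the three fractions already sum to one. If the overshoot disappears across the series, you have both the cause and the fix.
3. If some remains, subtract the exchange-off image from the exchange-on image. A rim along the cortex means the CSF signal varies within your kernel, so one coefficient can't capture it. Try a smaller kernel, or use the phantom's exchange weighting as the regressor.
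4. If the change is within tissue instead, read the option's code to see whether it alters tissue kinetics or M0. Compare your estimate with the phantom's pure gray matter signal before converting to flow. If those agree, it's the quantification that needs matching to the phantom.

The three-column fit will be noisier and can become unstable where there is little CSF. In that case, try a 7×7 kernel, or subtract the known CSF contribution and keep two columns.

Keep exchange on for the atrophy series, with the exchange-off run as your control. Labeled water enters real CSF too and lingers because of its long T1, so turning exchange off hides a bias that could confound atrophy comparisons. Check that the default rate gives a plausible CSF signal, up to roughly a tenth of gray matter's at routine timings.

I'd keep the CSF column for real data too, though the gain in accuracy is less certain there, so compare fits with and without it. Its coefficient will also absorb arterial signal, so don't read it as a measure of exchange.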